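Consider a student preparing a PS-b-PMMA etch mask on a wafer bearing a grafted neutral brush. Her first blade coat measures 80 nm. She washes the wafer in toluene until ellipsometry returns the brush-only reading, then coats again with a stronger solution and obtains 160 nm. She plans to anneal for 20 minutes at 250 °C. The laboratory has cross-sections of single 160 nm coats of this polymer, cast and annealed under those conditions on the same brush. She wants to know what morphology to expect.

She should expect the morphology shown in the existing 160 nm cross-sections.

Coating history matters when an earlier layer remains beneath a later one. In such a stack, each layer apparently separates into domains before the boundary between them heals, and the orientation chosen then can last through a long anneal. One would predict that film by examining a thin coat and considering how two of them join.

Here the wash returned the wafer to its brush-only thickness. The first coat was gone before the second was applied, so all 160 nm arrived in one pass. There is no buried boundary between coats, and the behavior of an 80 nm film has no special bearing on the outcome.

The ordinary procedure therefore applies. She matches the reference for polymer, substrate treatment, thickness and thermal schedule, anneals as planned, and images a cleaved piece as routine confirmation. No series of layered controls is needed. If the result departs from the reference, she should check the usual causes, such as the condition of the brush and the actual hotplate temperature.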